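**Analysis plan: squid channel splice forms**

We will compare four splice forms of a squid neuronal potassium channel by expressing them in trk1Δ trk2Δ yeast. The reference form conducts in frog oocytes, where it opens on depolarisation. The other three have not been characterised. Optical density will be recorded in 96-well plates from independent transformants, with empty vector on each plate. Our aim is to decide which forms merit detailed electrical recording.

**Selection level.** We will fix KCl only after calibration. A depolarisation-activated channel is probably mostly closed in yeast, so the customary 1 mM could make every form appear inactive. hERG needs about 5–10 mM, but results for it vary among laboratories, and our channel may differ or fail to rescue altogether.

**Calibration.** Reference and vector cultures will be pregrown with 100 mM KCl, washed, and started at OD 0.05 in the assay medium. We will test 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM over five days.

**Decision rule.** Growth rate will be the slope of ln(blank-corrected OD) against time. We will adopt the concentration that gives the largest reproducible reference-minus-vector difference while the vector remains nearly flat. We expect it to fall just below the onset of vector growth.

**Scoring.** Each form will be compared with both controls at that concentration. Poor growth at 100 mM will flag possible toxicity. If no concentration separates the controls, we will report the assay as uninformative and call no form inactive.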